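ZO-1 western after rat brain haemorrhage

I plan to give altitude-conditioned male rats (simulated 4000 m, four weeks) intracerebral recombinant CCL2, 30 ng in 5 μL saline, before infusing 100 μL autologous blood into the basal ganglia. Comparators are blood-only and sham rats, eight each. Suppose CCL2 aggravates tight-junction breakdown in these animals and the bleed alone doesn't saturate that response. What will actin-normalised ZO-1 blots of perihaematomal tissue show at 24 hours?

I start from what the bleed does by 24 hours: inflammation and protease activity degrade junction proteins around the clot, so ZO-1 should fall. If CCL2 aggravates that breakdown and there is room for further loss, it should fall further.

I do wonder about the vehicle, since the blood-only rats apparently receive no matching pretreatment. An extra injection could itself induce CCL2 and disturb nearby vessels. To mimic the treatment, though, 5 μL of saline would have to cause substantial damage beyond that from a needle track and twenty times its volume of blood. I expect that contribution to be small, although giving the comparators saline would remove the question cheaply.

I also consider whether trapped blood could distort the normalisation by contributing actin without much ZO-1. That could exaggerate the drop from sham, but both haemorrhage groups receive the same volume. With the clot removed and the same rim of tissue sampled, it is unlikely to change their order.

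I therefore expect ZO-1, at about 220 kDa, to be highest relative to actin in sham rats, lower with blood alone and lowest with CCL2 plus blood. The information given supports that ranking, but not a particular fold change.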